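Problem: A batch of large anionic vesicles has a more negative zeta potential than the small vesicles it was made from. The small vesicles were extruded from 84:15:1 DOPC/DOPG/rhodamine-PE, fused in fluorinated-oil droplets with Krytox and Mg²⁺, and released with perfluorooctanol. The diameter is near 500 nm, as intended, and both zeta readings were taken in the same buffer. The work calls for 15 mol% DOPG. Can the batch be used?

Likely cause: The product probably contains more than twice the intended DOPG fraction. DOPC and rhodamine-PE survive fusion and release only about a third as well as DOPG, possibly because they pass into the oil. Weighing out the same recipe again will not help.

Remedy:

1. Get fusion working first. Combine 5.4 mM lipid and 20 mM Mg²⁺ with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Homogenize for three minutes at about 29,000 rpm.
2. Look for a size peak below 200 nm, which suggests unfused vesicles. Check for too little Krytox and Mg²⁺, or too much lipid. At 13,000 rpm, use about 3 mM lipid.
3. Run a pilot batch and its starting mix on LC-MS with internal standards. Divide each lipid's final standardized signal by its initial one, then divide by the same ratio for DOPG. This gives relative retention rᵢ.
4. Convert target fractions tᵢ to starting fractions with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). This is the essential fix. Without pilot data, use 1 for DOPG and one third for the others, giving 5.5% DOPG, 93.4% DOPC and 1.1% dye.
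5. Prepare 4%, 6% and 9% DOPG, since retention may vary with composition. Watch the yield, because less DOPG can mean fewer vesicles.
6. Measure the finished composition, and compare zeta potential with extruded standards in the same buffer. Residual Krytox or Mg²⁺ can shift zeta potential, so let LC-MS decide.

Cautions: Rhodamine fluorescence calibrated on the starting vesicles will understate DOPG about threefold. The one-third figure rests on a single formulation, and the correction is untested, so do not skip step 6. Recalibrate for new lipids, surfactants or droplet sizes. Choose extrusion if composition matters more than size.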